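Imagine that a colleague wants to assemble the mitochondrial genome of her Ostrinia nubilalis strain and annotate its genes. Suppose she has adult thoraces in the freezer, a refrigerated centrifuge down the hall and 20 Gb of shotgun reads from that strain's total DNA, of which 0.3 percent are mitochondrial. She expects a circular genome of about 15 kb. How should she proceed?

She should assemble the reads she already has. Let's see why, since that tiny percentage may have you reaching for the centrifuge.

When you need new sequence from this moth and want to enrich it first, the choice of fraction matters a great deal. You clear the thorax homogenate at 1,000 × g, and the next pellet, at 6,000 × g, is full of nuclear DNA. So you carry its supernatant on to 13,000 × g and sequence that pellet instead.

But the purpose of all that work is coverage, so calculate hers. Take 0.3 percent of 20 billion bases and you have 60 million. Divide by 15,000 and you have about 4,000-fold depth, far more than an assembler needs. The nuclear reads are already paid for, and another preparation would only use up moths and time.

She can leave the thoraces in the freezer, pull the mitochondrial reads from her existing files, subsample to a convenient depth, and go on to assembly and annotation.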